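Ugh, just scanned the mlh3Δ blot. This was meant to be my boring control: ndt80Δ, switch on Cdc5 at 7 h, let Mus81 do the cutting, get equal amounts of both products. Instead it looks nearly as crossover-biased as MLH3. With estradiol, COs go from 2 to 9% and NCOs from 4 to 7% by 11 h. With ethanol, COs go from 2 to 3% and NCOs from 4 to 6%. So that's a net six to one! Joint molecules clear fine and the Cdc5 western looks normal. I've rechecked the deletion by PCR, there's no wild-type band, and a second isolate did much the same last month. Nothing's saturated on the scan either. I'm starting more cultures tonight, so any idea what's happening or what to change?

I'd suspect the six to one before the strain. Arrested ndt80Δ cells keep making breaks, which feed the NCO rise in ethanol. Your induced gains are seven and three, and subtracting ethanol assumes those two points of background NCOs still form after Cdc5 comes on. Mus81 probably cuts young intermediates that would have become NCOs anyway, so you'd be subtracting too much. Your denominator is also just one point, so a one-point error gives anything from 3:1 to no NCOs at all.

Even 7:3 needn't mean biased cutting. If your NCO band requires conversion of a central marker, it misses the other NCOs, while flanking markers catch essentially all COs. Compare COs and NCOs from the same marker digest if you aren't already.

The fix is to stop new breaks first, using a strain such as REC104-FRB in an anchor-away background. Add 1 µg/mL rapamycin at 7 h and estradiol at 8 h. Check that both products plateau with rapamycin alone, then compare the induced gains from 8 to 12 h. I'd expect roughly 1:1.

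If you don't have that strain tonight, run MLH3 alongside, take duplicate samples at induction, and sample both arms every 30 minutes for two hours, keeping the 11 h endpoint. Compare product gains with joint molecule loss over just the interval when they clear. Simply inducing later is unlikely to remove the background, since breaks tail off slowly.

You can check the measurement with pCLB2-SGS1, where resolution should give both products, but its junctions form abnormally, so an even result wouldn't make your bias real. If the bias survives break shutoff, mlh3Δ msh4Δ would be the next test, to see whether it depends on ZMM-bound junctions.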